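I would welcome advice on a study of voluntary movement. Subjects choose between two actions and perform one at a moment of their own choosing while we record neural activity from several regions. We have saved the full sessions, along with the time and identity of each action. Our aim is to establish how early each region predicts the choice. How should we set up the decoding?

The most important decision is to sample the recording without using the action times. Aligning to actions discards every occasion when the same state led to nothing. Since slow signals remember their state, aligned accuracy can then climb long before the movement even when forecasting is impossible. The apparent lead would reflect how slowly the signal relaxes.

1. Keep all waiting periods, and cut windows at regular times using only past samples.

2. Label each window with the next choice. For several horizons, also label it action A, action B or nothing, according to what happens within that horizon. Keep natural class frequencies in testing. Do not regroup by time remaining, which restores the bias.

3. On held-out blocks, estimate the information between signal S and outcome R, I = H(R) − H(R|S), where H is entropy. In practice, subtract the log loss of a model with the signal from that of one without it. Score choice and timing separately, and claim prediction only at horizons with a reliable gain.

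4. Cluster each region's activity into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, where λ is the eigenvalue of second-largest magnitude. Choose history length by held-out likelihood and check that τ is stable across state counts. Compare τ before saying one region leads another.

5. Simulate these dynamics, letting choice-associated states trigger actions only when an independent random gate opens. Match the observed action rate, then run the aligned classifier. A ramp that this simulation reproduces is no evidence of early commitment. Label permutation, cross-validation and causal filtering cannot replace this control, because the selected epochs truly differ.

Real prediction remains possible, particularly when waits are comparable to τ. The procedure needs plenty of data and is supported only by simple models, so check your implementation on simulations with and without a predictive signal.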